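Fixatives, solvents and resins act on material that can still move, so the structure they leave may differ from the one they met. In muscle processed into Technovit resin, the filament array can contract by almost a third while remaining regular. X-ray measurements then give a plausible spacing that the living muscle never had.

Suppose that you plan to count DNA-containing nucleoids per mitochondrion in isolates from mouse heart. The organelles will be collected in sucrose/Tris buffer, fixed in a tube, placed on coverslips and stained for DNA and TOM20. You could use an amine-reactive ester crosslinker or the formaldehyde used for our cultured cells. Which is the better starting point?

This count also takes a processed outline for a native one, although processing can draw separate things together. Mitochondria take the place of filaments, and fixation that of embedding. If several organelles become one outline, nucleoids per mitochondrion will be overestimated.

Muscle's distortion can be avoided by stopping at formaldehyde, but loose particles may need another answer. Formaldehyde itself clumps isolated nerve terminals, even with a short, chilled incubation and glycine, probably because crosslinking continues. The ester EGS does not visibly do so. Start with EGS, treating its benefit for mitochondria as plausible but untested.

1. Replace Tris, which consumes EGS, with an amine-free isotonic buffer. Keep pelleting and delays to a minimum.
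2. Add fresh EGS in dry DMSO to 2–2.5 mM for ten minutes.
3. Quench with 50 mM glycine for 30 minutes at 4°C.
4. Allow an hour on positively charged glass without centrifuging, and confirm that the negatively charged organelles stay attached.
5. Compare sizes with unfixed and formaldehyde-treated samples at matched density.
6. Check for aggregates that arise regardless of fixative by mixing separately dyed aliquots before processing and counting outlines containing both colours.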